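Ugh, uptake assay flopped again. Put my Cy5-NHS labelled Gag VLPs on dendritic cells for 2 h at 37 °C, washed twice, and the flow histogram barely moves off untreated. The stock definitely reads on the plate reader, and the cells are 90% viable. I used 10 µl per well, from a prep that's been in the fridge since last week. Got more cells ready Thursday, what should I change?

My best bet is too few labelled particles per cell. A plate reader also detects free Cy5, so a bright stock can contain very little labelled VLP.

1. Before Thursday, run an aliquot through a size exclusion column and read the fractions. Mostly late fluorescence means free dye. If so, relabel purified particles for an hour at pH 8.3 with fresh sulfo-Cy5-NHS, without Tris or serum, and clean up again.

2. Dose by particle count or p24. Try roughly 1,000, 10,000 and 100,000 particles per cell, or 10, 30 and 100 µl if you can't quantify, keeping the final volume and buffer content equal.

3. Use a fresh prep if possible. A week in the fridge is usually tolerable, but particles can aggregate or stick to the tube. Losing fluorescence after five minutes at 2,000 g suggests aggregates.

4. Add 6 h and overnight points, plus a 2 h control at 4 °C for surface binding. If these are HIV Gag VLPs on monocyte-derived cells, 100 ng/ml LPS for 24 to 48 h boosts capture through Siglec-1, provided maturation suits your question.

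5. Check the red channel with APC beads, and give one well fluorescent dextran to confirm that immature cells are endocytosing.

If the controls work and the top dose stays flat, switch to Gag-GFP particles, which avoid both free dye and modified surface lysines. Even if Cy5 does shift, confirm with Gag-GFP before calling it VLP uptake, since amine labelling may put most of the dye on extracellular vesicles that co-purify with VLPs, even through size exclusion.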